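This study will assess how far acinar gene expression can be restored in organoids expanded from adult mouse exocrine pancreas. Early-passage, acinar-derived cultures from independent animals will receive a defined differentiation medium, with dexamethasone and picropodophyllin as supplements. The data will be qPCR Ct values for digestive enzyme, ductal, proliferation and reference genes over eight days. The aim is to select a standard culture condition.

The primary condition will confine 10 µM dexamethasone and 0.2 µM picropodophyllin to days 0–4, followed by complete replacement with medium lacking both, because these agents trigger redifferentiation but suppress subsequent maturation. Comparators will be continuous exposure and base alone. Selection will rest on day 8 Amylase and Cpa1. Withdrawal benefit will be calculated as 2^(ΔCt continuous − ΔCt pulse), where ΔCt is target minus reference Ct, and reported per mouse because its consistency is uncertain. Krt19 and Mki67 will be descriptive only, since their decline can make continuous exposure appear successful despite blunted enzyme expression.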